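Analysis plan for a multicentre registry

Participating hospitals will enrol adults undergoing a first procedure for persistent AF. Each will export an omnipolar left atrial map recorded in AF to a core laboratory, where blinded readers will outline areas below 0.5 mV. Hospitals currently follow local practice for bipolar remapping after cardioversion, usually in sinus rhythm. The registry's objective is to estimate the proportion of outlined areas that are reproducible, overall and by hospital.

All hospitals will supply two pre-ablation reference maps, paced at 600 ms and then 250 ms. Sinus rhythm or slow pacing alone would understate reproducibility, because some myocardium shows low voltage only near AF rates. The large majority of areas absent at 600 ms are expected to be of this kind.

Catheter, settings, pacing site and density will be held constant within each patient. Operators will require 1:1 capture and suspend pacing if blood pressure falls.

Readers will link points within 3 mm and retain the 0.5 mV threshold. They will code areas as fixed when low at 600 ms, functional when low at 250 ms only, and unconfirmed when normal on both references. The primary endpoint is (fixed + functional) / all areas assessed at both rates, with each class also tabulated.

Where the fast map is missing, areas normal at 600 ms will be coded indeterminate. Patients tolerating only longer intervals will be analysed separately.

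Because supporting evidence is limited, we will vary the overlap criterion and verify that AF voltages agree more closely with the fast reference. No class will be interpreted as fibrosis or an ablation target.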